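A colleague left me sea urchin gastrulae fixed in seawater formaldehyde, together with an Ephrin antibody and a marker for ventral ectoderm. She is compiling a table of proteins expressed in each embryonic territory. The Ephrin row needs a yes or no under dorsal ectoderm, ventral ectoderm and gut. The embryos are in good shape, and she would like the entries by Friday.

Her table asks only which tissues express the protein. Fixation would worry me if she wanted Ephrin's reach or its distribution over the cell, because seawater formaldehyde loses the basal cytonemes carrying most of the signal. That would call for fresh embryos and 20 minutes in PEM fixative, with PIPES, EGTA and magnesium.

However, the expressing cell bodies still stain after routine fixation, so these embryos will do. I will block and stain as usual, include a control without primary antibody, orient each embryo by the ventral marker and score the three territories.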